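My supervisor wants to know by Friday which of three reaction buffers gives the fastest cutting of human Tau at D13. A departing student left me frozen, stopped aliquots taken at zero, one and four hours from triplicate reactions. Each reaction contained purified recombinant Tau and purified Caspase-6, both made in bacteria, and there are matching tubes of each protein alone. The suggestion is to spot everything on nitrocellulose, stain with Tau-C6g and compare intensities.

A dot gives me no molecular weight, so I need to consider what else could bind this antibody. I remember that Tau-C6g stains paraffin sections of mouse brain lacking its epitope, through some unidentified target. For brain I would want a denaturing blot with a digested recombinant standard, and even then could not trust a negative, since cleaved brain Tau can escape detection.

These tubes, though, hold two purified proteins. There is no tissue to supply that unknown target, and no brain-derived Tau to be missed. Caspase-6-digested recombinant Tau is exactly what the antibody is known to detect. The dot blot is a reasonable choice, and I will run it with the ordinary controls.

1. I will thaw the aliquots on ice and dilute them to the same Tau concentration in a common buffer, so that they bind the membrane comparably.
2. I will spot equal volumes of every reaction and time point on one membrane, together with the Tau-alone and enzyme-alone samples.
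3. I will add a twofold dilution series of a four-hour digest to find the range in which signal tracks amount.
4. Once the spots dry, I will block the membrane, incubate it with Tau-C6g overnight at 4°C, wash, apply secondary antibody, wash again and image without saturation.
5. I will confirm that the zero-hour and single-protein spots are near background, as I would with any cleavage antibody, and subtract each reaction's zero-hour value.
6. I will plot signal against time for each buffer, treating the separate reactions as replicates. The one-hour values should be the most informative, because the reactions may level off later. If all have already plateaued by then, I will need earlier samples.

The buffer whose signal rises fastest, beyond the scatter among replicates, is the one I will recommend on Friday.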